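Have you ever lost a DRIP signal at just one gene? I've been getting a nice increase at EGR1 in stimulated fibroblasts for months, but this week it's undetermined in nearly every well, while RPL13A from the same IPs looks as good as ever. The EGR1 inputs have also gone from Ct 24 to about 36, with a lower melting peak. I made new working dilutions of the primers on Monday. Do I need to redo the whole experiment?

No, you probably only need to repeat the EGR1 qPCR, and Monday's primer dilutions are the prime suspect. The inputs never went through the IP, yet they have shifted by 12 cycles, roughly 4,000-fold, while RPL13A shows that the IPs worked. A Ct of 36 with a lower melting peak usually means primer dimer with little or no real product.

The possibilities, in order, are:

1. The working dilution is wrong. One primer may have been omitted, added twice, swapped or overdiluted. Remake both at 10 µM from thawed, well-mixed stocks in fresh nuclease-free water or low-EDTA TE, and use your usual final concentration, typically 200 to 400 nM.
2. The stock is wrong or degraded. Check the tube labels against the original order, especially if you opened a new tube, and reorder if fresh dilutions also fail.
3. The amplicon is being cut. This only matters if your restriction cocktail changed, but a site between the primers would remove one locus from both input and IP. In that case, move the primers within an intact fragment and recheck enrichment.

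One small plate should settle it. Test Monday's primers and fresh dilutions on an old input that worked, this week's input and water, all in duplicate. Ordinary human genomic DNA can stand in for the old input.

If fresh primers restore both inputs to about Ct 24 with the original melting peak, discard Monday's tubes and rerun your samples. If both templates still fail, reorder the primers and check whether the master mix or cycling programme changed, since GC-rich EGR1 can fail when other targets tolerate a change. If only this week's input fails, investigate the digest. That is the one outcome that might require repeating the DRIP.

Keep the remaining IP material frozen until the assay works again. If it is running low, dilute it twofold, which costs only about one cycle, and account for that in your percent input calculation.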